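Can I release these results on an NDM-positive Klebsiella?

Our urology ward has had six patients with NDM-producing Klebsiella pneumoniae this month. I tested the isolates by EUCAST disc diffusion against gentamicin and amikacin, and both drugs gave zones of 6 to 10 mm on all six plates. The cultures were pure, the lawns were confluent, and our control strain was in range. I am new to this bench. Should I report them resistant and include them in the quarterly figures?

Yes, report all six as resistant to both drugs, and count them under your normal rule of one isolate per patient.

There is a situation in which small zones from this organism should be held back. When NDM-producing Enterobacterales are tested against cefiderocol, discs can falsely indicate resistance even below the area of technical uncertainty. That drug's uptake depends on iron availability, and its MICs in these bacteria often lie near the breakpoint. Those results need iron-depleted broth microdilution before release.

Your discs were gentamicin and amikacin. Aminoglycosides do not rely on iron transport to enter the cell, so that concern does not apply. Your zones are far below the breakpoints, and your purity, inoculum and control checks are satisfactory. The finding is also plausible, since NDM producers often carry aminoglycoside-modifying enzymes or ribosomal methyltransferases.

Record the diameters, interpret them against your current EUCAST table, and release the reports with your usual infection control notification. You have no reason to delay them for an additional test.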